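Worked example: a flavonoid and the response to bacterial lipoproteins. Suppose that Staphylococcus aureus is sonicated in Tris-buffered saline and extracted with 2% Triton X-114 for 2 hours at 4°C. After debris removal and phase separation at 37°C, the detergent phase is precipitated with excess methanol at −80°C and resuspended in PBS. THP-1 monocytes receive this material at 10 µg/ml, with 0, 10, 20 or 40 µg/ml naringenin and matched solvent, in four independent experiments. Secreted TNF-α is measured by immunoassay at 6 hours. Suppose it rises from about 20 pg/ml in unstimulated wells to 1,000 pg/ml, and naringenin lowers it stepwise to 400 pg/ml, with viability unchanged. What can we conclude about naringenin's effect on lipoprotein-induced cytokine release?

The stimulus begins as lipoproteins anchored in the bacterial membrane. Sonication exposes them, cold Triton X-114 solubilises them, and debris removal discards unbroken cells and most insoluble peptidoglycan. On warming, their lipid anchors carry them into the detergent phase, while most soluble proteins, nucleic acids and wall fragments stay in the aqueous phase. Methanol precipitates the protein and leaves most detergent and free lipid behind. Some material may resuspend poorly in PBS, but that changes the effective dose equally across treatments.

Other membrane proteins and some lipoteichoic acid could follow the same route. To overturn the interpretation, such passengers would have to supply much of the TNF-α response. That is unlikely because staphylococcal lipoproteins are very potent TLR2 agonists and are enriched by this procedure, whereas lipoteichoic acid and peptidoglycan are much weaker stimuli when free of lipoprotein. Residual Triton could injure cells, but it is equal across stimulated wells, and the strong response with unchanged viability argues against meaningful toxicity.

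The measured TNF-α must then be transcribed, translated, shed from the cell surface and captured by the assay antibodies. Naringenin could reduce any of the cellular steps, and each would count as reduced release. An artefact would require it to hide more than half the cytokine from the assay. That is improbable for a small flavanone at up to roughly 150 µM, particularly in a washed sandwich immunoassay. Matched solvent and unchanged viability address the simpler explanations.

The supported conclusion is that naringenin dose-dependently reduces TNF-α release from THP-1 cells stimulated with a lipoprotein-enriched S. aureus extract, by about 60% at 40 µg/ml and 6 hours, without detectable loss of viability. The response is most reasonably attributed to lipoproteins. The result does not locate the inhibited step, show selectivity for TLR2 signalling or establish effects on other cytokines.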